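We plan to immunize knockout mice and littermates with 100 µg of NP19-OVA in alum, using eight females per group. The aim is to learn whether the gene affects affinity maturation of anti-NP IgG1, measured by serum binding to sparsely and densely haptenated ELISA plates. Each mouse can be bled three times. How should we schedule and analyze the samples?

A single strong stimulus raises the possibility of a ceiling, which hides differences when the measured quantity has nowhere left to go. That happens when NP19-OVA is used to study competition between specificities: NP binders so outnumber OVA binders that greater dominance is barely detectable.

This experiment, however, concerns affinity within the NP response. NP-specific cells can fill a germinal center while their antibodies still have ample scope to improve, and dense conjugates are suitable for following that improvement.

Proceed with NP19-OVA. Bleed at about days 7, 14 and 28 to cover early and matured responses, and freeze the sera so that they can be assayed together. Titrate each on both coatings, using NP on an unrelated carrier as usual. Divide the titer on sparse NP by that on dense NP, and compare the rise between genotypes, treating each mouse as one replicate.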